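Gene-finding programs locate genes in raw sequence after training on known examples, each supplied with some neighbouring DNA. The customary long margin can reduce one program's exon accuracy while leaving another's nearly untouched. The reason is unknown, but a shared training file can evidently make a good program look mediocre.

Protein chemists meet something similar when they grow protective silica around proteins. Tris buffer gives good recovery of basic proteins, yet may give almost none of acidic ones, probably because these attract silica weakly. Glycine can recover them. Both procedures have a default that suits only some of their candidates.

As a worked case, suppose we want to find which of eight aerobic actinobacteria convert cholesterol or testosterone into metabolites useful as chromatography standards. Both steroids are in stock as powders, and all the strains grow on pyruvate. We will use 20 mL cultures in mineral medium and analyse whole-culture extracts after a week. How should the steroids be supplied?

This one decision will apply to sixteen different combinations. When requirements vary, a uniform procedure selects for compatibility with itself, and the poorly matched seem incapable. The combinations are our programs or proteins, and delivery is our margin or buffer. A single choice could leave steroid untouched in a useful strain's flask, costing us its products. The resemblance implies no common mechanism and cannot tell us which delivery to choose.

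In fact, the solubilizer must be found for each strain and steroid. A bacterium can use cholesterol unaided yet need cyclodextrin for the more soluble testosterone, and one carrier may fail where another works. Supply 0.5–1 mM steroid in three ways: alone, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol. Check tolerance on pyruvate, and compare extracts with matching uninoculated and steroid-free controls. Before dropping an inactive pair, repeat all three conditions with pyruvate added.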